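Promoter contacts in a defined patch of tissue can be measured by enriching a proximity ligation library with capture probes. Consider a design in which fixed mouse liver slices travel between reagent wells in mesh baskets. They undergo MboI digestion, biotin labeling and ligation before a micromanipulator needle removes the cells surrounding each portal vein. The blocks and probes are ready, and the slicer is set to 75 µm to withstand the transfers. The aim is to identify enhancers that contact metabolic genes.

The slicer should be reset to 8–10 µm, roughly one nuclear diameter. MboI digests fixed liver poorly above about 10 µm, even when both faces are bathed, and capture probes cannot recover junctions that never formed.

The strength needed for transfers comes from fixation. Small blocks held in 1% paraformaldehyde for 4 h at 17°C and quenched with glycine yield thin sections that withstand hot detergent. These receive lysis buffer with 0.2% Tween-20 (20 min, on ice), 1.2% SDS (1 h, 65°C) and 1% Triton X-100 (15 min, 37°C). Overnight digestion and a 2 h fill-in follow at 37°C, and ligation takes 8 h at 25°C.

Because the thickness limit rests on one tissue, enzyme and fixation, a new setup warrants a gel of several thicknesses digested with MboI. A suitable section gives a shortened smear that returns to a sharp, high band on ligation. Micrococcal nuclease is a misleading substitute, since it readily digests sections too thick for MboI. Thin sectioning also cuts through nuclei, so about two profiles must be collected per cell equivalent.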